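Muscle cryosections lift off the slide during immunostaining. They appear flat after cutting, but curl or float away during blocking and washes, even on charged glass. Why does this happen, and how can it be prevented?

The usual cause is too little drying before the first wet step. Charged glass only grips where tissue makes close contact, so buffer creeps under a damp section and lifts it. Cut at 8 to 10 µm, collect onto room temperature slides, and air dry for 30 to 60 minutes. Let frozen slides warm in their closed box before drying them, to avoid condensation.

Rough washing is the next suspect. Draw a hydrophobic barrier clear of the tissue, pipette beside the section, and wash in still PBS. Keep Triton at 0.1% or less and skip heat retrieval. If your antibodies allow it, fix after drying with 4% paraformaldehyde or cold acetone for 10 minutes, although many myosin antibodies work best unfixed.

The slides may also be at fault, because old or damp stock loses adhesion. To find out, compare your current slides with a fresh box, drying each for your usual time and for an hour, then run them through the buffers alone. If all four lose sections, look at the washing, or at folds and OCT trapped beneath the tissue.

For stubborn samples, especially muscle fixed before freezing, use chrome alum gelatin or Superfrost Plus Gold slides. If you are staining lipid droplets, rely on those slides and prompt formaldehyde fixation, since long drying and acetone both disturb lipid.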